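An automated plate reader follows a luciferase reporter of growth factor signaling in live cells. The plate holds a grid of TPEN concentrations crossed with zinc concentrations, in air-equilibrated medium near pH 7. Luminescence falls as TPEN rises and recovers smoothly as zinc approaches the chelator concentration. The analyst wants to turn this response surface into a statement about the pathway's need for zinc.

Every zinc addition on such a plate also reduces TPEN's ability to take copper, since both metals use the same site.

Begin with the log stability constants, which are 15.6 for Zn(II), 16.8 for Cu(I) and 20.6 for Cu(II). Cellular ligands would seem to outcompete TPEN for Cu(I). However, oxygen converts the bound copper to Cu(II), continually removing the product of the exchange and pulling it forward. Wells with excess TPEN can thus lose both metals.

Next, divide the copper-free chelator into unoccupied, protonated and zinc-bound forms. Their proportions are 1 : 10^(7.19 − pH) : 10^(15.6 − pZn), where pZn is −log of free molar zinc. Only the first is available to Cu(I), giving the apparent affinity:

log K′ ≈ 16.8 − log[1 + 10^(7.19 − pH) + 10^(15.6 − pZn)]

At pH 7, this is about 16.4 without zinc and 10.2 with 1 nM free zinc, a roughly millionfold drop. Slow zinc dissociation hinders capture further. A copper-dependent reporter would therefore also recover smoothly, and a finer grid cannot identify the metal.

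The missing variable is selective copper removal, which the cell-permeant Cu(I) chelator PSP-2 supplies. Impermeant chelators are not equivalent.

1. Find nontoxic doses, including for the loaded complex.
2. Put vehicle, TPEN, PSP-2, and PSP-2 with equimolar preloaded Cu(I) on the same plate.
3. Use remaining wells for further doses or zinc-loaded TPEN.
4. Check metal losses in matched cultures by inductively coupled plasma mass spectrometry, because the oxygen effect is established in buffer and should weaken with hypoxia or high free zinc.

Dimming by PSP-2 that loading abolishes implicates copper without excluding zinc. Dimming by TPEN alone, despite confirmed copper loss with PSP-2, leaves zinc, manganese and iron, and calls for zinc imaging or transporter manipulation. Dimming by loaded chelators points to effects other than metal removal.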